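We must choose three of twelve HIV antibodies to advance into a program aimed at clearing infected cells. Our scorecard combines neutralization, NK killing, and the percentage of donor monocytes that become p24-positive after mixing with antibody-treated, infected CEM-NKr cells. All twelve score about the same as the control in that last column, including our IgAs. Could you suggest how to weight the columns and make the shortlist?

Hold the ranking until you have remeasured the monocyte column. CEM-NKr cells are probably too bulky to engulf, so those values may reflect the target and hide your best candidates. No weighting can repair that. Your killing data are unaffected.

Repeat with primary CD4+ T cells that have been negatively selected, activated for 48 hours with phytohemagglutinin, and infected three to four days earlier. Having 10–40% of viable cells p24-positive will do.

Treat 30,000 targets with each candidate at 0.05–1 µg/mL for 30 minutes at 37°C, then culture for three hours with 90,000 dye-marked, CD89-expressing monocytes. Wash, stain surface CD3, fix, permeabilize, and detect p24. Gate against antibody-free wells and verify that positives lack surface CD3. Enter each candidate's percentage of p24-positive monocytes, minus its matched irrelevant control, on the scorecard.

Because results with this line vary among labs, begin with a few candidates on both targets, varying dose and time. If uptake appears only with primary cells, discard the old column and build the shortlist from the new curves.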